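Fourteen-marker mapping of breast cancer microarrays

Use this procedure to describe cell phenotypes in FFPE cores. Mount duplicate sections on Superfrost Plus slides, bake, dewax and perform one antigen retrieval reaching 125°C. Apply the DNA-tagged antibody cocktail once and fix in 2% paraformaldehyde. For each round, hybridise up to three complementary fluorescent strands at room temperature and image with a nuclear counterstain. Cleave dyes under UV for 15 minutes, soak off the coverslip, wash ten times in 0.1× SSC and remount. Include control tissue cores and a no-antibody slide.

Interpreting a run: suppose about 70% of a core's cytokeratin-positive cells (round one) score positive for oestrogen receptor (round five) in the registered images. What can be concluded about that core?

Cyclic staining was developed largely on fixed cells and FFPE sections, and it relies on the specimen staying attached and keeping its shape. These cores are the same kind of material, although their small size and any fat make lifting more likely. A cell lost after round one could be counted as cytokeratin-positive and receptor-negative. However, the harsh retrieval happens only once, before any imaging, and subsequent cycles involve mild washes and soaking off the coverslip. Baked, fixed epithelium on charged slides generally tolerates this well. If the true fraction were 90%, over a fifth of the cells would have to vanish unnoticed to give 70%. Loss on that scale would be obvious in the nuclear counterstain recorded each round, and the likely small losses can simply be excluded.

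The method also relies on late targets remaining detectable and earlier signals disappearing. All antibodies are bound and fixed at the start, so the receptor epitope need not survive the cycling, and the near-UV light used for cleavage does little damage to DNA tags. Residual cytokeratin fluorescence would be cytoplasmic and distinguishable from nuclear receptor. Nonspecific nuclear binding of the conjugate would show in receptor-negative cells of the control cores.

With the controls behaving as expected, the core contains a predominantly oestrogen receptor-positive epithelial population, with about 70% of its cytokeratin-positive cells expressing detectable receptor. Where morphology confirms that these cells are carcinoma, this is an ER-positive tumour core. The percentage describes the sampled core and may differ elsewhere in the tumour.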